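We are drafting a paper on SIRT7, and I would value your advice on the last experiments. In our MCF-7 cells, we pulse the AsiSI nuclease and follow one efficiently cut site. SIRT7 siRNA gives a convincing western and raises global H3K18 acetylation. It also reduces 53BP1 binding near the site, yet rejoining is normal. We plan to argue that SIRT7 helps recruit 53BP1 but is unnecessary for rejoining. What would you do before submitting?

I would first establish how much SIRT7 still reaches that site. A depleted cell can retain enough to serve a break, and 53BP1 binding may simply be more sensitive to partial loss than rejoining is.

1. Collect matched chromatin, protein, and repair samples before the pulse, at its end, and through completion of rejoining. Base the schedule on identically transfected non-targeting cells, and confirm equivalent cutting.

2. Immunoprecipitate SIRT7, H3K18ac, and total H3, with an IgG control. Amplify next to the cut and far from any AsiSI site.

3. Express recovery as percent input minus IgG. Take the knockdown-to-control ratio for SIRT7 whenever control binding is convincing, and scale H3K18ac to H3.

4. Plot both against time, starting from uncut cells. This is the deciding step, because an early sample alone can hide delayed recruitment.

Keep your rejoining claim if SIRT7 remains near background and acetylation remains raised throughout. If SIRT7 accumulates or acetylation subsides, describe rejoining as unaffected by this degree of depletion, leave the requirement open, and repeat the local measurements with a degron or knockout.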